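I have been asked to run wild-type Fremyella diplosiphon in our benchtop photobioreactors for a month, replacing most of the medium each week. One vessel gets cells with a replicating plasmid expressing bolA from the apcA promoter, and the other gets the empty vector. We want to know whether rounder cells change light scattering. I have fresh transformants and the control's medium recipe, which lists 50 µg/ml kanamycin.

Most people would fill both reservoirs from that recipe. I would expect the BolA vessel to lyse, even at a fifth of that dose. Stronger selection probably favors more plasmid copies, pushing BolA to lethal levels, although that mechanism is unconfirmed.

I will use 3.5 µg/ml as my probable ceiling and keep a backup flask near 2 µg/ml. Before committing a reactor, I will carry both doses through several subcultures. One good week proves little, since cells can start growing at roughly four times the dose they can sustain. At every transfer, and later at every medium exchange, I will pellet a sample. Blue or pink supernatant means lysing cells have released phycobiliproteins, so I should move to the lower dose.

Plasmid-free cells get the same doses. If they survive, I will inoculate from early passages and check the plasmid often, leaving the kanamycin low. Both vessels will receive the final dose, and an immunoblot against the control must confirm elevated BolA before I interpret any scattering.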